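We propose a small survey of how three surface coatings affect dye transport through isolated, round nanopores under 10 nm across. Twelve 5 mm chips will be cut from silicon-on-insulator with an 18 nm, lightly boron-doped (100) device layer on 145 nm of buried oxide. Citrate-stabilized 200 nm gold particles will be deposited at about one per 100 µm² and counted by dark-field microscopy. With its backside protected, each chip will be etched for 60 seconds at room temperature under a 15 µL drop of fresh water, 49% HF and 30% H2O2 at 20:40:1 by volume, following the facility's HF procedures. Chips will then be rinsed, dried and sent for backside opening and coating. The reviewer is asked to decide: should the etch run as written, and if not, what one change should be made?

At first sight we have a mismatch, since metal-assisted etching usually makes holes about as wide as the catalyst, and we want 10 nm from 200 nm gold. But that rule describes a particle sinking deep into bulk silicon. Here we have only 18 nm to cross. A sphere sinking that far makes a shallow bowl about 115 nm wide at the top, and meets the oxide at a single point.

So the opening can start very small, but we need it to be round as well. What have we assumed about its shape? Our bowl is circular only because we pictured the sphere descending on one axis and then stopping. The usual support for straight descent is an HF-rich bath, and we have one, with about 19 M HF against 0.16 M peroxide. Yet that rule also comes from bulk silicon, where there is always more material below. It says nothing about a particle that has run out of film.

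Geometry takes us no further, and what happens next had to be learned by etching such films. With this much peroxide, large gold particles stay on the silicon and move across it, leaving very narrow slits that can run for micrometres. When the peroxide is lowered to around 20 mM and the HF stays concentrated, they come away and leave round pores of about 5 nm.

Our one change should therefore be to mix water, 49% HF and 30% H2O2 at 160:320:1, an eightfold cut in peroxide, with the same particles and etch time. We can be fairly confident for this film and HF strength, though not beyond them. We should inspect the first chip for slits in wide SEM fields before etching the other eleven.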